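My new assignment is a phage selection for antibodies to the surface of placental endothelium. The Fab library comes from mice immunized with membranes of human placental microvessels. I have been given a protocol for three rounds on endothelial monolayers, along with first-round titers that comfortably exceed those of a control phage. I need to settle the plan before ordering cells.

Those membranes probably carried extracellular matrix, and my monolayers will deposit more, so matrix binders could dominate while still beating the control. Collagen would miss most of them. I'll restart, growing extra endothelial plates and decellularizing them without enzymes. In every round, including the first, I'll incubate phage on that matrix and transfer only unbound phage to live cells. I'll titer output over input on both, continuing until cell recovery far exceeds matrix recovery and the control. I'm extrapolating from limited yeast evidence, so I'll test single clones on both substrates.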